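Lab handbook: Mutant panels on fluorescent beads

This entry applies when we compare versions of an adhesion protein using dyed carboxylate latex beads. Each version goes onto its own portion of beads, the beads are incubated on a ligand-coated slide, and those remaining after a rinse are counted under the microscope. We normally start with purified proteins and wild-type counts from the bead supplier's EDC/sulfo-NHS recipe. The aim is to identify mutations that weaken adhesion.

A bead count depends on how much protein is attached and which way it points, as well as on binding strength. With amine coupling, a few substitutions probably alter both, even when no lysine changes, and an active mutant can score zero. The evidence comes from one protein family on liposomes, but our beads use the same chemistry. Check surprising results by BLI with unconjugated protein.

1. Build every construct, including wild type, with a matching Avi-tag on a terminus away from the ligand site. This shared tether is what makes the counts comparable.
2. React 100 µM protein with BirA, 10 mM ATP, 10 mM magnesium acetate and 150 µM biotin for two hours at 30 °C. The enzyme labels only the tag.
3. Desalt thoroughly, because residual biotin competes for the beads.
4. Boil an aliquot, cool it, add neutravidin in threefold excess, and run SDS-PAGE. Almost everything should shift, since unlabeled protein will not load.
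5. Coat one bead lot with neutravidin, wash it, and split it for preincubation with the mutants. All samples then share one chemical coupling.
6. Titrate the protein and compare at one molar loading no higher than the peak, because excess can reduce binding. Find the range afresh, as liposome amounts may not transfer.
7. Include a blocked slide without ligand for each mutant, since nonspecific sticking can vary too.
8. Audit any directly coupled negatives by bound protein, polyclonal capture, and changes in size and zeta potential. Low capture suggests underloading, but normal capture cannot exclude a buried binding face. Record "no detectable conjugate binding" until they are retested.
9. For proteins that cannot be tagged, use two to five equivalents of NHS-biotin and confirm differences off the beads. This is still random labeling, and large excesses can abolish activity.
10. Report relative avidity, because each bead makes multiple contacts.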